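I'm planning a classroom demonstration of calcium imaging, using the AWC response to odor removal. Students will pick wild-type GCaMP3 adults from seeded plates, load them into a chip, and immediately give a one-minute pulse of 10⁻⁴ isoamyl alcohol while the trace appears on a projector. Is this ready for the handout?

Your handout fixes the stimulus, but treats what precedes it as mere handling. Organisms enter a test in whatever condition their recent surroundings produced. Yeast held longer in slow continuous culture, for example, can survive later near-zero growth less well, and nobody knows why.

Your worms' recent surroundings are food, which can effectively switch this response off. The class may watch a flat line and conclude that imaging has failed. Stronger odor is unlikely to rescue it.

This effect is also unexplained, and laboratories disagree about it, so rehearse. Try 0, 15, 30, 60 and 120 minutes on unseeded plates, with at least ten different worms each and buffer-only switches for comparison. Write the shortest dependable fast into the handout, timed from leaving food to stimulation.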